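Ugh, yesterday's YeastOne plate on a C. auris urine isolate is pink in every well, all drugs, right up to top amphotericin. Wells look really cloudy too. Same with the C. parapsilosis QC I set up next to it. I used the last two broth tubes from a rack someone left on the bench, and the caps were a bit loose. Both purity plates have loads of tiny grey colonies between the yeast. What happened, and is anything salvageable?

Almost certainly the broth was contaminated with bacteria. They ignore antifungals and reduce the indicator, turning every well pink and cloudy. The failed QC and grey colonies on both purity plates point to something shared, and those loose tubes are the obvious suspect. Contaminated suspension water or reservoirs are less likely.

Neither panel is salvageable, so don't report any MICs or flag the isolate as panresistant. The isolate itself should be fine.

1. Gram stain a grey colony and a pink well in the cabinet. Bacteria will confirm the explanation in minutes.
2. Go back to the original isolate plate and QC stock. If you have pure 24 hour growth, repeat today. Otherwise, restreak a single yeast colony onto Sabouraud agar with chloramphenicol or chromogenic agar, and test from a pure subculture.
3. Use new panels, properly stored sealed broth, fresh water and sterile reservoirs, with purity plates on blood agar again.
4. Incubate an uninoculated broth tube and culture the old suspension water alongside. If sealed broth grows anything, quarantine the lot and contact the supplier.
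5. Log the QC failure, check who else used that rack, and discard the panels as C. auris waste.

Tell the clinical team to expect a delay of one to two days, and release the repeat once QC is in range and the purity plates are clean.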